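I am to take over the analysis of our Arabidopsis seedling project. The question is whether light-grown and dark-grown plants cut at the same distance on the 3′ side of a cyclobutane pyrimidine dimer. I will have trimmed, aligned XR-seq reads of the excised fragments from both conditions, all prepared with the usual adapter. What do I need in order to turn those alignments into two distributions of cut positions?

The word that catches my eye is "trimmed," because my cut positions will be wherever the trimmer decided the adapter began. In dimer libraries, short reads are disproportionately followed in the genome by the adapter's first three bases. This is pronounced in human data and weaker, but present, in Arabidopsis. Those reads probably lost real bases through PCR mispriming and subsequent trimming, so counting them could pull my cuts toward the lesion. They would still map nicely, which means alignment statistics won't warn me.

For each read, I will look up the next three reference bases past its 3′ end, reverse-complementing on the minus strand. If they equal the start of the 3′ adapter, the read goes, however long it is. I can't tell which matches are innocent, so any background positions must face the same rule.

Some excess of two-base matches may survive, and I won't interpret that as plant biology. Both growth conditions get the three-base filter, and I will draw the distributions from what remains.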